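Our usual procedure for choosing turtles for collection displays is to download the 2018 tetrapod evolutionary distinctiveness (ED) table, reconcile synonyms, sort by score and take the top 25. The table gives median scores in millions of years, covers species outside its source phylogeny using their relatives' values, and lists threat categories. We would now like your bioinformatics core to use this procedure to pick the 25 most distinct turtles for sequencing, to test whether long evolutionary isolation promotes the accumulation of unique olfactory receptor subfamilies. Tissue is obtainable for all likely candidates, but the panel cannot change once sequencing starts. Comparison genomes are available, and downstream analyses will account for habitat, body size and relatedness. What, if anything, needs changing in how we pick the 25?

I need the ranking to identify turtles that have really been isolated for a long time, because that duration is now the predictor in a test. Tissue and comparison genomes are available, synonyms are handled, and habitat, size and relatedness are covered downstream. What remains is whether an ED score measures isolation.

The units suggest that it does, but ED adds a species' own terminal branch to a share of every ancestral branch. Two recently separated species in an old, sparse lineage can therefore both score highly, although neither has had long to acquire receptor subfamilies of its own.

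The filled-in scores worry me more. A species absent from the source phylogeny gets its value from relatives, so that value contains no measurement of its own divergence. A recent split from a distinctive species could inherit a high score when its existence should actually lower both scores, though results differ between labs on how far filled-in scores stray from tree-derived ones. Taking medians doesn't supply the missing information, and reconciling names won't reveal the problem. I don't know how many of the top 25 are affected, but nothing in the procedure keeps them out.

Could the analysis repair this later? Correcting for relatedness handles non-independence, and the new genomes could improve divergence dates, but neither recovers long-isolated species that were never sequenced. A mistaken pick costs little in a display, whereas here it permanently uses a slot.

I would therefore replace the table sort with a ranking by time since divergence from the closest living relative, taken from a dated molecular turtle phylogeny in which candidates are placed by their own sequences. Before freezing the top 25, I would check each against current taxonomy for close relatives missing from that tree, since an omitted sister would falsely lengthen its branch.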